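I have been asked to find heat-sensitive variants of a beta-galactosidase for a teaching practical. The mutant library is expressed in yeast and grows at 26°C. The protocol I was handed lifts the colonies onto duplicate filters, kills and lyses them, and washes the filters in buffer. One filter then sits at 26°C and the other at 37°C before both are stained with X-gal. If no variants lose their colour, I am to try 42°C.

Could going hotter hide anything? It can in growth screens, where some yeast boi1 mutants fail at 35°C but recover at 37°C, perhaps because living cells adjust their membrane lipids. That would call for intermediate plates.

My cells, however, are dead and washed before they meet any heat, so they cannot mount a compensating response. More heat should simply inactivate more enzyme. I will follow the protocol, include the wild type, and pick colonies that stain blue after 26°C but stay pale after 37°C. If none appear, I will move to 42°C, provided the wild type still stains.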